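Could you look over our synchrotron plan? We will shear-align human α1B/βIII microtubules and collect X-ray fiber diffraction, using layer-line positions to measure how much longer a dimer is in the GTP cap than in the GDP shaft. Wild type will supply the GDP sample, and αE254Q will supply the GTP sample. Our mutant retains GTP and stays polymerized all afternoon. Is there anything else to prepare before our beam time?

Yes, purify αE254N as well, and make it most of your GTP sample. Diffraction reports the spacing of whatever lattice you supply, and pure Q probably understates cap expansion about twofold. It is stable, but it also grows too fast, curves and often has 12 protofilaments.

Begin with 2 µM Q, 8 µM N and 1 mM GTP. Before traveling, measure seeded growth across 5–30% Q at constant total tubulin in your diffraction buffer, alongside wild type and both pure mutants. Fit plus-end speed against Q fraction with a saturating exponential. Take the fraction that matches wild type and gives straight filaments evenly coated by fluorescent EB3.

Next, confirm that nucleation and persistence length resemble wild type and that 13 protofilaments predominate without glycerol. Verify the pellet's composition by mass spectrometry.

Leave EB3 out at the beamline, since it changes the spacing. Expect a repeat roughly 2% longer than GDP, where pure Q would give roughly 1%. Present this as a mimic's value, because no high-resolution native cap structure exists to confirm it.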